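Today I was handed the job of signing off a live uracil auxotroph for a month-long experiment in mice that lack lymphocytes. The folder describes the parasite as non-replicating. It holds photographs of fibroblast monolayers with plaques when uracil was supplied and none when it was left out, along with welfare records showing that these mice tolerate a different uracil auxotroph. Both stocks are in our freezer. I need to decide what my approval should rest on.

The photographs reassure me about revertants, but a mouse is unlikely to be free of uracil. If this parasite can manage on a trace, it could accumulate in animals unable to clear it. The welfare records help only if the two strains have similar needs, so my main job is to find the concentration at which each starts dividing.

I will handle them in parallel, filtering freshly released parasites and washing twice to remove leftover supplement. They get one hour on fibroblasts without uracil, at a multiplicity of 0.1, followed by a rinse. Duplicate cultures then receive either no uracil or a doubling series from 0.25 to 512 µM. After 32 hours, I will score parasite numbers in 50 randomly chosen vacuoles per culture. I want three independent runs.

From a graph of the means against concentration, I can read where each strain lifts above its zero control and where it flattens, adding concentrations if I miss either point. Should ours respond in the low micromolar range, or well below the tolerated strain, I will assume it grows in mice and recommend the stricter auxotroph.

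Even a reassuring curve is insufficient. Nobody has validated a cutoff, and the link to tissue uracil is plausible but unproven. I therefore need a pilot lasting at least four weeks, using our dose and genotype, wild-type controls and agreed humane endpoints. Counts of free parasites and infected cells must continue through day 12, since the first few days could look quiet.

Net doublings are log2(recovered/inoculated), so even an eightfold rise would mean just three, a pace I would miss by looking for plaques. Growing the recovered parasites with and without uracil will separate reversion from rescue. I will also measure serum IFN-γ, IL-12 and IL-10, because inflammation may be lethal even when numbers stay low. My signature can wait for those results.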